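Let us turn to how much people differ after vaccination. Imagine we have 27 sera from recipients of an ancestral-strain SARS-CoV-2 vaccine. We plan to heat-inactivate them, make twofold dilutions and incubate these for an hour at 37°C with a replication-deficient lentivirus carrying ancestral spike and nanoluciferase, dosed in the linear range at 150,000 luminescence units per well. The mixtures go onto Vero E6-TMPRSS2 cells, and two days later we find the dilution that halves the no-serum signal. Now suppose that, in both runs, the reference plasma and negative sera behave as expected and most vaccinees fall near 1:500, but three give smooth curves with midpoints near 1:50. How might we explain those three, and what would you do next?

Our reporter virus enters cells using spike and cannot spread, so within the linear range, halving the light means roughly halving successful entry. The midpoint tells us how far a serum can be diluted and still block that step.

We might wonder whether a lentivirus gives a misleading picture, since its spike density differs from that of SARS-CoV-2. This can shift absolute titres, but all 27 sera meet the same particles and cells, and antibodies block the same spike in either setting. To explain our three, the system would have to understate them selectively by tenfold. With a vaccine-matched spike, smooth curves and well-behaved controls, we have no reason to expect that. Repeat titres usually differ by roughly twofold, and this much larger gap appeared in both runs.

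We therefore conclude that these three sera have about a tenth of the typical neutralizing activity. The donors may have been sampled long after vaccination or before their response peaked, or they may have received fewer doses. Older age, immunosuppressive treatment and ordinary individual variation are also plausible, and previous infection may have boosted the others.

Next we would check vaccination dates, sampling dates and medical histories, then measure spike-binding IgG. Proportionately low binding would point to less antibody, whereas normal binding would suggest antibody that neutralizes less effectively. We would keep all three in the analysis as low-titre samples.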